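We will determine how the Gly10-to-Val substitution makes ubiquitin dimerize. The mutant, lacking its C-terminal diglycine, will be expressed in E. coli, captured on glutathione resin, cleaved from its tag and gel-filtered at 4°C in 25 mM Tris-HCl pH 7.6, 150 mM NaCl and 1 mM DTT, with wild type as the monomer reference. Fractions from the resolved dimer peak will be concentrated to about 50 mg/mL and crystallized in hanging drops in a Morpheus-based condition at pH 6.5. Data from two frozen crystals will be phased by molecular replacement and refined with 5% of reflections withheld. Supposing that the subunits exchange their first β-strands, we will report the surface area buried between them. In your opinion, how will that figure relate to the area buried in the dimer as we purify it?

The obvious reading is that the crystal contains the dimer that was purified, so its buried area should describe that dimer well. The species is isolated as a resolved peak before crystallization, with wild type marking the monomer position.

What could undo this is an arrangement created by crystallization, since 50 mg/mL protein, precipitant and a lower pH can favor contacts that are absent on the column. That would be a serious possibility for two intact monomers touching through a small patch. Here, however, the first β-strands are exchanged. Doing that requires opening the sheet and part of the hydrophobic core, which weak lattice contacts are unlikely to drive. For the swap to be an artifact, an already stable dimer would have to give way to a different one in the drop. It is much simpler that valine strains the turn after the first strand, where Gly10 normally sits, and that the resulting swap explains the dimer peak.

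Packing could still select one hinge angle and alter a few contacts between the two lobes. Most of the buried area, though, comes from each exchanged strand lying in its partner's fold, and that changes little as the hinge bends.

The straightforward reading holds. Calculated between the two strand-exchanged chains, the figure should closely approximate the area buried in the purified dimer.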